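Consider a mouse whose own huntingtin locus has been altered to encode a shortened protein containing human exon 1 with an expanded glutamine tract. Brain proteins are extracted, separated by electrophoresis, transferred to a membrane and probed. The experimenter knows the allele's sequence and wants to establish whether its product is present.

A band requires retention, recognition and a known position. Endogenous expression supplies little protein, and PVDF can lose this fragment, so retention calls for nitrocellulose. Abundant glutamines do not guarantee 1C2 binding, so recognition calls for mEM48, which reveals soluble and aggregated forms. Cleavage or incomplete splicing can yield exon 1-sized protein from longer alleles, and its migration is anomalous: 140 glutamines give roughly 50 kDa on Tris-glycine gradients but potentially 100 kDa on Tris-acetate. Position therefore requires a repeat-matched exon 1 standard. Because laboratories' findings differ, verify each choice against that standard and wild type.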